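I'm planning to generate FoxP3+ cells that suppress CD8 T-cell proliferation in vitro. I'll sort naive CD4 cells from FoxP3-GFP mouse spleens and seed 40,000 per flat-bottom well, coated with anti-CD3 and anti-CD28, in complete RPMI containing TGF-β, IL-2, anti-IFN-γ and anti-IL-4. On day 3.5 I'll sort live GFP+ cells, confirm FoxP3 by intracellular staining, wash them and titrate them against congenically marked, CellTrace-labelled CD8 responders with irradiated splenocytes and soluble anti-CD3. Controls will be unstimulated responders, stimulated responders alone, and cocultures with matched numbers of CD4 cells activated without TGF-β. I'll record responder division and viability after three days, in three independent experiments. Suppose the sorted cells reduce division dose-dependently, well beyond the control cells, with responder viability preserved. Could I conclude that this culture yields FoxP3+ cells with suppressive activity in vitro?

The main question is whether something other than suppression could slow your responders. Induced FoxP3+ cells differ from freshly isolated regulatory cells in having just spent days under strong stimulation, and activated T cells can compete for nutrients, IL-2 and access to antigen-presenting cells. Your matched CD4 cells activated without TGF-β address this, since an effect well beyond theirs is hard to attribute to crowding. The FoxP3+ cells might consume more IL-2, but that is itself a mechanism of regulatory suppression and would fit your claim.

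Carried-over TGF-β could also inhibit CD8 cells. However, sorting and washing dilute the soluble cytokine enormously, and any TGF-β that the cells subsequently produce or activate counts as their own activity. Killing could mimic suppression, but preserved viability makes that unlikely, particularly as you are measuring division among living responders. Unlabelled CD4 cells could be mistaken for extensively divided responders, but the congenic marker and CD8 gating keep them separate.

Cell identity deserves a thought because conventional human T cells transiently express FoxP3 upon activation, making it an unreliable marker in such cultures. Mouse cells do this far less, and you are starting from naive cells, sorting on the reporter and confirming the protein. TGF-β-induced cells can lose FoxP3 after restimulation, because the locus generally remains methylated. That would matter for a claim about a stable lineage or activity in vivo, but partial loss during the assay would most likely weaken suppression and would not change what you put into the wells.

I would go ahead as planned. Given the results you describe, you could conclude with high confidence that this culture yields FoxP3+ cells that suppress CD8 proliferation in vitro under these conditions. The risk of a misleading result looks low, and your wording appropriately leaves open the mechanism, the durability of the phenotype and whether FoxP3 itself is required.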